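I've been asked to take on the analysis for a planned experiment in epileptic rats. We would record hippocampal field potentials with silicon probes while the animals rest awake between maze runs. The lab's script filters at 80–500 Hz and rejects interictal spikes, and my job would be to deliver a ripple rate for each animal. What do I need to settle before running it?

I need evidence that the things I count are ripples. In human macroelectrode recordings during interictal slow-wave sleep, about a fifth of events detected in this band have their peak below 80 Hz, even after a steep filter and spike rejection. I can't carry that fraction over to awake rats on probes, but I can't assume we're exempt.

My starting point will be about 50 accepted events per animal. With line noise handled, I'll take a second of otherwise unfiltered signal around each, compute the Stockwell transform, and read the spectrum where the filtered trace's Hilbert envelope is largest. Crucially, I'll search from 60 to 500 Hz. Reusing the script's 80 Hz limit would guarantee a reassuring answer.

To believe that an event is slower, I'll want several regular raw cycles exceeding 12.5 ms each, a low peak that persists against nearby baseline, and no distinct peak above 80 Hz.

If low peaks are nearly absent, the script's labels stay. Otherwise, I'll measure every event and begin by giving confirmed slower ones their own gamma rate.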